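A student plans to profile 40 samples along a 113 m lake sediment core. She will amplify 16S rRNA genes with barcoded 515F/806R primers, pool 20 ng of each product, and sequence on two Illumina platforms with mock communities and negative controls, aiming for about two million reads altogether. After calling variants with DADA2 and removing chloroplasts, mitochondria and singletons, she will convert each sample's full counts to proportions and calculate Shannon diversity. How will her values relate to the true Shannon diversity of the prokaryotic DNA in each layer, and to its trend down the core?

Two million reads across 40 samples and a few controls gives roughly 45,000 reads each, or perhaps 30,000 after filtering. Pooling equal masses should keep most libraries within a few-fold of one another.

Since she uses full counts without rarefying, could those differences in read number create a false trend? Extra reads reveal more rare variants, which matters greatly for richness. Shannon diversity, however, sums −p ln p over the variants, so rare ones carry little weight. A variant at one in 30,000 contributes about 0.0003, and even a hundred of them contribute only about 0.03, against a likely total of 3 to 6. Read number would become a serious problem if libraries fell to around a thousand reads, far below her plan. Removing singletons has a similarly small effect, and rarefying would barely change her values.

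As in any 16S survey, the proportions describe amplified gene copies, so primer preferences and copy number make the absolute values approximate. The same primers are used throughout, while her mock communities and negative controls let her recognise a platform difference or contamination of the deep layers.

Her values should therefore be close to the Shannon diversity of the amplifiable prokaryotic 16S genes in each layer, probably slightly low in the richest samples, and any substantial trend down the core should reflect a real change in that diversity.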